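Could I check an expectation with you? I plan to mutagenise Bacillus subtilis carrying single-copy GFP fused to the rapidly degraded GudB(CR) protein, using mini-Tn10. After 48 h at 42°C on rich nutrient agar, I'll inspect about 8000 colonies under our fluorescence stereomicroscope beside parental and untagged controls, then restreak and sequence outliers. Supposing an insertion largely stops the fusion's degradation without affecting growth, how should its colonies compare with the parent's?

Your parent makes the fusion continuously but destroys it quickly, probably often before the GFP has matured. Blocking degradation lets it both mature and accumulate, particularly in older colonies, where growth dilutes it little.

Detection is one possible concern, since some GFP variants fold less well at 42°C, and both nutrient agar and old colonies autofluoresce. These effects would have to bury even the stabilised signal to defeat the screen. With a rapidly degraded starting protein, I would roughly expect a severalfold or greater accumulation, so reduced contrast is likelier than none, and your controls show the background.

Also, gudB(CR) can spontaneously lose its 9 bp duplication, yielding stable, active enzyme and a bright colony unrelated to the insertion. Such revertants are strongly favoured on rich medium if the strain lacks RocG, but should otherwise be occasional. They don't alter how a true hit looks, and you can check the repeat when sequencing outliers.

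The insertion mutant should form normally sized colonies that are distinctly brighter green than the dim parent, which may look close to the untagged control. The fluorescence should extend across the colony, rather than appearing in isolated sectors or papillae, and persist on restreaking.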